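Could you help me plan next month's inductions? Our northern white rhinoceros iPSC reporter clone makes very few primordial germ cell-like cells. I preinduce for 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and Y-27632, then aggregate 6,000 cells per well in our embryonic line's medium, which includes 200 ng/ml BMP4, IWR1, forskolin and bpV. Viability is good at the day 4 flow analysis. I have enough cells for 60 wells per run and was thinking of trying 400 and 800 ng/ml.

Spend those wells on lower doses. Once cells have had BMP4 with a WNT agonist, further BMP4 can suppress germ cell induction in some lines. Your preinduction may provide all the added BMP this clone needs, and an upward series would miss that.

Give twelve wells each to 0, 5, 25, 100 and 200 ng/ml, leaving the preinduction unchanged. Zero is a serious contender and is the one I would bet on. Draw your gates on undifferentiated and reporter-free cells, because a gate drawn on the zero wells could discard your best population.

On day 4, record the positive fraction and multiply it by live cells per aggregate to get yield. Choose using both numbers. Check the sorted cells for SOX17, TFAP2C, POU5F1 and NANOS3, and for a fall in SOX2.

If induction stays weak, withdraw IWR1, forskolin and bpV individually at the best dose. You will probably need to keep the first two.

Support for leaving BMP4 out is still limited, so repeat the run independently and titrate any new clone afresh.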